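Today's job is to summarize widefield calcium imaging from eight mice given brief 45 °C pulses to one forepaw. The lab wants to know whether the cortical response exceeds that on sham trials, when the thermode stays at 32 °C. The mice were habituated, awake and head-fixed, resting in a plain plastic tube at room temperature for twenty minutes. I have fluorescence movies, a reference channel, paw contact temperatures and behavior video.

With thermal stimuli, I ask whether the support could be heating the animal too. That happens when an anesthetized mouse depends on a warm floor to hold its core temperature, because so much heat must cross so little skin that the contact can become noxious. These mice were awake and regulating their own temperature, and the tube supplied no heat. There is no hot interface to look for, so the standard analysis applies.

I will register the frames, correct hemodynamic contamination with the reference channel and align each brain to the atlas. Using the video, I will drop trials in which the paw was off the thermode at onset and mark later movements. Next I will calculate ΔF/F against the prestimulus baseline and average it over a region and time window chosen in advance. Each mouse will contribute one heat-minus-sham difference, which I will test against zero and report with a confidence interval. Finally, I will see whether the result holds in trials without movement.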